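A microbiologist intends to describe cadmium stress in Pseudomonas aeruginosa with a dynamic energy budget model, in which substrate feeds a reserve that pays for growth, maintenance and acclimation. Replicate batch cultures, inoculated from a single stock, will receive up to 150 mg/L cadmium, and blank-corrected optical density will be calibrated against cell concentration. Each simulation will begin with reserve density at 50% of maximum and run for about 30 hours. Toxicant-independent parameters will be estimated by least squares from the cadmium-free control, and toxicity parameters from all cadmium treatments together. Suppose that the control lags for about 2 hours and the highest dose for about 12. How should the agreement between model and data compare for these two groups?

The assumption I would examine first is the 50% starting reserve, because a wrong value could distort early growth. In these models, reserve density relaxes towards the level set by substrate, on a timescale shorter than the fastest doubling, or comparable to it. For this organism that is roughly an hour or less. A poor guess could therefore shift the control curve by a fraction of its 2-hour lag, but would matter proportionally much less to a 12-hour lag governed by acclimation. To spoil either fit, the effect would have to persist for hours and resist compensation by the fitted parameters. That is unlikely, especially as all cultures share one inoculum and the earliest, low densities contribute little to ordinary least squares. Rerunning at 25% and 75% would show how much the parameter estimates absorb.

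The fitting is also unequal. The control gets its own parameters, whereas the highest dose inherits those and shares toxicity parameters with every other treatment. Some error in the timing of its rise or the height of its plateau is therefore likely. However, the model has an explicit acclimation cost, so a lag that lengthens with dose is something it is built to produce.

I would expect good and broadly comparable agreement for both groups over the 30 hours, with the model reproducing both the short and the long lag. The control will probably fit somewhat more tightly. Any trace of the guessed reserve should be a small early deviation, mainly visible on a logarithmic plot, and should not decide whether either curve fits.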